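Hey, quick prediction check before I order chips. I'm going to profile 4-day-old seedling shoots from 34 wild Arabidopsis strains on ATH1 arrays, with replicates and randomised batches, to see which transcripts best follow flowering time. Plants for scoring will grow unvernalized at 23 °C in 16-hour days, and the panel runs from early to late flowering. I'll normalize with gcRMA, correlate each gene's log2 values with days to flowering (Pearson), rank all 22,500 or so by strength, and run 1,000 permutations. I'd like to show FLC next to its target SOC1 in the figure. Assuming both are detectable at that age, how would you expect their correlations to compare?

Suppose the finished figure were misleading despite good replicates, randomised batches and convincing permutations. The cause would have to be something reproducible within each strain, which those controls would pass along untouched.

One candidate is the shape of the data. FLC expression varies enormously among wild strains, and a few very late, high-expressing strains could dominate a Pearson correlation. However, log2 transformation removes much of the expression skew, and the panel spans early to late flowering. To manufacture the relationship, a handful of strains would have to carry it while the rest showed none, which is unlikely given FLC's large effect in unvernalized plants. Using Spearman correlation could shuffle the exact rank, but should preserve the sign and general strength.

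Another is that hybridisation signal need not equal functional transcript. ATH1 probes were designed from the Columbia sequence, so polymorphisms can lower signal, and some FLC alleles produce defective RNA. Summarising across multiple probes limits the first problem, and the second should yield occasional outliers rather than overturn a trend across 34 strains.

The remaining concern is sampling so young. FLC differences are already established in seedlings and largely persist without cold, so an early measurement is informative. SOC1 is directly repressed by FLC, but also integrates photoperiod, gibberellin and age signals, and much of its rise comes later. At four days its range is likely to be narrower and its measurement noisier, although its extra inputs could capture some variation that FLC misses.

The expected result is therefore a pair of opposite correlations. FLC should correlate positively with days to flowering and sit at or near the top of the list, at roughly 0.6 to 0.8. SOC1 should correlate negatively, probably somewhat more weakly, although 34 strains may not establish that difference in strength. Ranking by absolute correlation will allow a fair comparison.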